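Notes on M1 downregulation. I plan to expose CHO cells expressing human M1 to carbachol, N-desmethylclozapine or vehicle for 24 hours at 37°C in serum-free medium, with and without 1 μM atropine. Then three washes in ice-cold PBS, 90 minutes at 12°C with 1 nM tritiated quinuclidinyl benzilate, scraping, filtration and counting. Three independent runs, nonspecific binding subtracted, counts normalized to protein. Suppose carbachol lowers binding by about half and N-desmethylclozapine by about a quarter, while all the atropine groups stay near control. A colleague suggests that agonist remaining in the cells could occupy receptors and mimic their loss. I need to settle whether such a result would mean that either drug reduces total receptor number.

The obvious reading is receptor loss, since QNB crosses membranes and labels both surface and internalized receptors. Leftover agonist could mimic this if enough survived washing to compete with 1 nM QNB, which is well above its Kd. That is implausible for charged, low-affinity carbachol, but more credible for lipophilic N-desmethylclozapine. However, the atropine co-treated cells receive the same agonist dose and should retain similar amounts. Atropine can prevent activation, but it cannot free sites for QNB, so carryover would depress those counts too. Near-control binding there argues against meaningful occupancy. The result would mean that both drugs reduce total receptor number, carbachol by about half and N-desmethylclozapine by about a quarter.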